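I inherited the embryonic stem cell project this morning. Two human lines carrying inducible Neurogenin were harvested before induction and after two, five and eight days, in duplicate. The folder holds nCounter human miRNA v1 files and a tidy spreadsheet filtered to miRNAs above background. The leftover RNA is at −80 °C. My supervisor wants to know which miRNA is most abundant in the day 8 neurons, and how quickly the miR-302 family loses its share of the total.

Ordinarily I would sort the spreadsheet and validate the largest movers, but nothing chosen that way could expose a false negative. These are neurons, so I expect plenty of miR-124, and the v1 kit can fail to register it. It may have been filtered out as background.

That would spoil both answers. I could name the runner-up as the winner, and my miR-302 shares would be too high by 1/(1 − f), where f is the missing fraction. If f grows during differentiation, the decline in share will look too slow. Rescaling won't bring back a signal that was never recorded.

So I'll begin with a list of what each cell state should express and hold it against the probe list and raw files. Expected miRNAs with little or no signal get qPCR assays, starting with miR-124.

I also need two or more anchors that both instruments can quantify. I'll try miR-302a and miR-96, with miR-9 and miR-103 for comparison. A falling anchor is acceptable, but if miR-302a nears background by day 8, I'll need another there.

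Next I'll normalize to the positive controls, run qRT-PCR on the frozen RNA, and check that ΔΔCq fold changes, referenced to 5S rRNA, follow the counts for detected species.

For each line, replicate and day, each anchor gives me an estimate of a missed target: anchor counts × 2^(anchor Cq − target Cq). A target crossing threshold five cycles before an anchor would get 32 times its counts. I'll average the estimates, overwrite the failed value, and rebuild every total, share and rank. The figures will mark that value as qPCR-derived. If miR-124 proves scarce, its row stays untouched.

I'll show how far the anchors disagree and whether the winner holds with either alone. The shares remain approximate without synthetic standards, since I'm assuming comparable reverse transcription, near-doubling and representative anchor probes. The kit's gap is thinly documented and unexplained, so I'd also like a lane of known miR-124-positive RNA.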